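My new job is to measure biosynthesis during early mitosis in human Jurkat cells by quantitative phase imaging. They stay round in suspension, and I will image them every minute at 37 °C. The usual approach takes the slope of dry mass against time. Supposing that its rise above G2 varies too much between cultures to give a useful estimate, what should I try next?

Most people would blame mitotic rounding for upsetting the cell outlines, but these cells are round already.

Before collecting more traces, I should ask whether I am treating a sum as though it had one term. Other terms push such an estimate upwards, and averaging never removes them. Particle assays in virology have this weakness: a mutant's structural protein can pellet abundantly without forming recognisable particles, probably by travelling on membrane fragments.

Dry mass is my pellet, and it includes small solutes. In mouse lymphoblasts, mitotic swelling can raise buoyant mass accumulation, possibly through ion uptake, even while protein synthesis also rises. I can only suspect the same with my cells and optics, but if so, I would overstate synthesis and might mistake variable swelling for variable growth.

I will therefore remeasure with swelling inhibited, splitting each culture between vehicle and EIPA. I'll start at 10 µM, one to four hours before mitosis, and maintain it, adjusting until independent volume measurements show suppressed swelling with normal G2 growth. For each cell I'll compare the mass-normalised slope over the first 15 mitotic minutes with that over the preceding 30. Ten-minute O-propargyl-puromycin pulses must show that EIPA leaves translation unchanged before I treat the inhibited slope as my better estimate of biosynthesis.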